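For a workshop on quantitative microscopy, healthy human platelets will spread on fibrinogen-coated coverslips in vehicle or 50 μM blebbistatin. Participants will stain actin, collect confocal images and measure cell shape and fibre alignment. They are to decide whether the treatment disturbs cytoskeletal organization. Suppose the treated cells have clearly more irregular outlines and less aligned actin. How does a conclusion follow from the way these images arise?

Begin with the cell. Myosin II pulls on actin and crosslinks it, helping to organize filaments into aligned bundles that shape the spread platelet.

Next consider the microscope. A confocal image blurs fine packing but retains the cell's outline and the directions of its bundles. Shape and alignment therefore report large-scale organization.

It follows that a change confined to packing escapes those measurements. This happens in human platelets on fibrinogen at a few micromolar blebbistatin, where bundles and vinculin clusters loosen while morphology looks normal. The error arises when that normal appearance is read as an intact cytoskeleton.

Here the dose is 50 μM, well above the roughly 16 μM beyond which confocal morphology reveals inhibition. The disturbance reaches the scale that the microscope records. Altered outlines and alignment are direct evidence of it, whatever the underlying contributions of pulling, crosslinking and protein recruitment.

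Participants should segment the cells, calculate shape and alignment, and compare the groups as planned. Given the supposed differences, they should conclude from the confocal images that the treatment disturbs cytoskeletal organization.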